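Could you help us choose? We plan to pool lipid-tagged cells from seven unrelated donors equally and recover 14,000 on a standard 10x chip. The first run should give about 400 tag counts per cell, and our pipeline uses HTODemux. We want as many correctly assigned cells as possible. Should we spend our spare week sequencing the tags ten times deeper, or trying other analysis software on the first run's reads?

Start with how your pipeline decides that something is unusual: one positive too many is enough. Under such a rule, modest error rates add up over all the tests, and the unusual class grows. Ecologists see it when any call, dropping or food pile proves that an animal occupies a plot. Each sign is rarely misread, but together they populate a good many empty plots.

Your cells each have six foreign tags to be misread. If each independently gave a false positive just 1% of the time, about 6% of singlets would be thrown out as doublets. And extra reads can raise that loss. Past an optimum, HTODemux and GMM-Demux tend to get less accurate, probably because low-level contamination crosses their thresholds. You might see fewer negatives and still end up with fewer singlets.

Spend the week on software. You will be above the roughly 100 counts that most callers need, so run CellBouncer's demux_tags or deMULTIplex2, and consider more reads only if the library is noisy. Your loading predicts 11.2% doublets, or 9.6% between donors. Compare the calls with that and with the consensus of several genotype demultiplexers. Watch for too few doublets and too many unassigned cells as well, especially if you try other tools: hashSolo and hashedDrops with a lowered threshold can let doublets through, and default hashedDrops can reject good cells.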